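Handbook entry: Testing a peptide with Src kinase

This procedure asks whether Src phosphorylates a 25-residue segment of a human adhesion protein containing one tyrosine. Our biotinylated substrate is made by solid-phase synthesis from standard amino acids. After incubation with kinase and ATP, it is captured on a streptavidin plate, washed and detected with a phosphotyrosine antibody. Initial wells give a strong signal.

1. Run the complete reaction beside controls lacking kinase, lacking ATP and containing inactive kinase. Dependence on ATP and active Src is what establishes that Src produced the signal.

2. Use the peptide as supplied. Starting phosphate is a concern for substrates expressed in E. coli, whose kinases can modify serine, threonine and tyrosine even in proteins without a kinase domain. Because phosphatase may leave some behind, blots and site maps of those substrates need a baseline from the same preparation. This peptide was assembled chemically from unmodified residues and has never been in a cell, so it needs neither phosphatase treatment nor a preliminary site map.

3. Include a well with everything except peptide. Src phosphorylates itself, and any enzyme remaining after the washes could bind the antibody.

4. Capture equal amounts of peptide, read within the linear range and subtract the blank, so that wells can be compared.

5. Repeat the assay independently. If the signal recurs and the controls stay low, report that Src phosphorylates this peptide in vitro.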